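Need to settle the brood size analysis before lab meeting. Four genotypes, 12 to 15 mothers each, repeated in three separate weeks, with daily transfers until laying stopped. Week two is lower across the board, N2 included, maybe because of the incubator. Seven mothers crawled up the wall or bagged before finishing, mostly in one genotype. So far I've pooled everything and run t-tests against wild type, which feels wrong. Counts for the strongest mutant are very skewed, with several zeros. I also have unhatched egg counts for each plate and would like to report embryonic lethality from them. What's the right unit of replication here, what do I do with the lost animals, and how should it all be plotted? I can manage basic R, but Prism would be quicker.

The mother is your unit, with week as a block, which absorbs the week two dip. I'd use R: MASS::glm.nb(brood ~ genotype + week), with week as a factor, then Dunnett comparisons against N2 in emmeans. Keep the zeros, but if they fit poorly, analyze percent sterile and fertile broods separately.

Exclude the seven from totals, report losses by genotype and cause, and check whether including their partial counts changes the conclusion. Clustered bagging may be a phenotype.

For lethality, sum each mother's plates and fit cbind(unhatched, hatched) with the same predictors in a quasibinomial glm. Mothers without eggs drop out. This assumes eggs had about 24 hours to hatch and you excluded unfertilized oocytes.

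Plot both in Prism, one dot per mother, colored by week, with weekly medians overlaid.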